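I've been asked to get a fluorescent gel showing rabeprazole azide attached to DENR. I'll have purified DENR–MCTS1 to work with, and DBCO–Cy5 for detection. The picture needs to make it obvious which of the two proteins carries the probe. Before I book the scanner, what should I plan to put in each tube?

My instinct is to hold back N-ethylmaleimide (NEM) in case it competes, but DENR's zinc site still labels in its presence. Omitting it leaves a faint, fuzzy DENR band and signal on MCTS1. Including it makes DENR stronger and cleaner, though I have no number for the gain. In live cells I'd block afterwards. Here I'll mix in 1 mM NEM with 2 µM probe for 10 minutes, then click. A prompt quench after labelling might do equally well, so I'll run both on one non-reducing gel and keep early NEM only if it looks better.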